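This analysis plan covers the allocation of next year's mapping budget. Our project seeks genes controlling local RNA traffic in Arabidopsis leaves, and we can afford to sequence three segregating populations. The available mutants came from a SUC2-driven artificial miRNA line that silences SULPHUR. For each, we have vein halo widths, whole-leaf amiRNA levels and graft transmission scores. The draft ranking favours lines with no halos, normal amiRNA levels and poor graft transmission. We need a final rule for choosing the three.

Sequencing will wait until candidates have been retested with an epidermal source of amiRNA. With SUC2, RNA enters sieve elements mainly through primary plasmodesmata and is unloaded in young leaves. Plants with faulty secondary plasmodesmata may thus retain halos and transmit normally across grafts, and the draft rule would rank them last.

1. We will establish several single-locus ATML1-driven lines and keep a fertile one with pale blades and green veins. Since epidermis contains little chlorophyll, its bleaching reports RNA crossing secondary plasmodesmata into mesophyll.
2. We will validate it with tagged P19 under the mesophyll CA1 promoter. This duplex-binding protein should lessen bleaching, and its binding-defective form should not.
3. We will cross in the candidates, including those with clear halos, and recover homozygotes lacking the old reporter. Partial regreening, measured as a fall in the chlorotic fraction of the rosette, will be enough to advance.
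4. We will compare each mesophyll/epidermis amiRNA ratio with the parent's, using a hemizygous reporter as a low-dose control. A reduced ratio will keep a line eligible even if total amiRNA is down, because movement mutants can also accumulate less.
5. We will require unchanged AGO1 loading and measure SULPHUR mRNA, looking for intact silencing in epidermis and weaker silencing in whole leaves.
6. For finalists, we will immunoprecipitate mesophyll P19 and normalise captured amiRNA to miR159 to measure arrival. Carboxyfluorescein passage from the upper to the lower leaf surface, together with plasmodesmal counts between layers, will indicate whether general connectivity is affected.

Funding will go to up to three lines that best combine regreening, preserved epidermal silencing and reduced arrival. Normal grafts will carry no penalty. If none qualifies, we will pilot a fresh M2 screen in the ATML1 background. That design has too short a record to predict its yield, so the pilot will guide further spending.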